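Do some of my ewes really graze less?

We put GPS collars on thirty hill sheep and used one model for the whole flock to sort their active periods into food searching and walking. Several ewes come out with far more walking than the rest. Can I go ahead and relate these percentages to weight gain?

First check whether those ewes just search more widely. With one search category, loose meandering can be scored as travel, penalising some sheep far more than others. Fit flock-wide hidden Markov models with two states and with three: focused search, broad search and transit. Map both, and prefer three only if the added state captures coherent meanders and leaves travel quick and straight. Then add the two search shares for each ewe and see whether the gap persists. Positions alone cannot prove grazing, so check some bouts against video.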